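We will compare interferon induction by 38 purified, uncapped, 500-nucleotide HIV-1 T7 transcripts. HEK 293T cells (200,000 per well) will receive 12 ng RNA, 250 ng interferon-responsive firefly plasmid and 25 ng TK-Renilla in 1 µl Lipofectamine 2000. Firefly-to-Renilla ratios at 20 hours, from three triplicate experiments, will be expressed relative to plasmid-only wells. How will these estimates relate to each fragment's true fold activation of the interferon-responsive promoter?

The amounts are a useful place to start. Twelve nanograms of a 500-nucleotide RNA is roughly 70 fmol, or 200,000 molecules offered per cell. If around one percent reaches the cytosol, that leaves a few thousand, enough for uncapped, 5′-triphosphate transcripts to engage RIG-I. It is still a modest dose for this kind of assay, so I would not expect every fragment to hit a common reporter ceiling, although the strongest could approach the cells' maximal response.

Could the RNA distort Renilla through toxicity or altered delivery? It makes up only about 4% of the 287 ng of nucleic acid, moving the lipid ratio from about 3.6 to 3.5 µl per µg. The reagent is not running short, and the control complexes are nearly identical. Both plasmids travel together, so delivery differences largely cancel, as does mild general inhibition of translation. Serious distortion would require a substantial, selective change in Renilla, which is unlikely at this dose and would show in the raw counts.

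The plasmid outweighs the RNA more than twentyfold, so I also considered whether it would induce interferon itself, raising the baseline and shrinking every fold change. That would matter in cells with effective DNA sensing, but 293T cells lack a functional cGAS-STING response while retaining RIG-I signalling. Plasmid-only wells should therefore sit near basal promoter activity, and 20 hours allows both reporter delivery and RNA-driven luciferase accumulation.

Your estimates should track each fragment's true fold activation at this dose and time, with ordinary scatter and no major systematic bias. Inactive preparations should read near one and stimulatory ones correspondingly higher. The values describe the transcripts as prepared, including their triphosphate ends, so they need not match the same sequences within capped viral RNA.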